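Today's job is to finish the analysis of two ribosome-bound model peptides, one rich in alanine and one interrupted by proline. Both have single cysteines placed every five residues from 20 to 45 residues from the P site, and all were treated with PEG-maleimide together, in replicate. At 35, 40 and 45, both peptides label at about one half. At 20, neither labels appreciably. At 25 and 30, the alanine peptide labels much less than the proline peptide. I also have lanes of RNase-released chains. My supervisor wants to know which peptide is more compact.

I will compare the labelled fractions at 25 and 30 directly and read the lower values as greater protection. That reading goes wrong when constructs level off at different values outside the tunnel, because a chain with a low ceiling can look buried while fully emerged. Here both peptides sit at the same level across the three outer positions. Dividing by that level would rescale them equally and change nothing.

So I will subtract background, calculate shifted/(shifted + unshifted) for each lane, and plot the means with their replicate spread. I will also look at the RNase lanes as usual, to see that the protected cysteines react once the chain is free.

Provided that they do, and that the gap exceeds the scatter, my answer is that the alanine peptide is more compact. It remains sheltered at distances where the proline peptide is becoming accessible, so more of it fits in the tunnel. I will stop at that description, since these gels cannot tell a short helix from tightening spread along the chain.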